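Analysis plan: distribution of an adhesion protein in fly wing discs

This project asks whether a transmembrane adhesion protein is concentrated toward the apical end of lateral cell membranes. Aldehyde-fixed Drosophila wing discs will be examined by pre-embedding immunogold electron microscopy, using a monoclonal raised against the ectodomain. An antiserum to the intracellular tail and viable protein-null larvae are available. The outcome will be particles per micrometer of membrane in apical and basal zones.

We will establish which side of the membrane the monoclonal labels before fixing any counting rule. A window chosen from the immunogen alone could exclude the specific signal. In aldehyde-fixed rodent brain, for example, K57/1 labels the cytoplasmic side although it was raised against an extracellular loop of Kv4.2. That behavior is unexplained, rests on limited qualitative evidence, and does not predict what our antibody will do.

1. We will seek images of our clone in similarly fixed tissue. These will take precedence over the topology diagram as our starting expectation.

2. The pilot will include discs permeabilized by sucrose cryoprotection and freeze-thawing. Without access to the cell interior, cytoplasmic binding could go undetected.

3. At cleanly cross-sectioned membranes, we will record cytoplasmic and intercellular particles separately. Discs labeled in parallel with the tail antiserum will be compared for both side and distribution.

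4. We will confirm the side on SDS-digested freeze-fracture replicas, which separate the leaflets and avoid penetration limits. Cytoplasmic epitopes normally label the protoplasmic face and extracellular epitopes the exoplasmic face, and we will search both. If replicas prove impractical, we will use immunoperoxidase, whose product diffuses but reveals the labeled compartment.

5. Null discs will be processed identically, with an independent marker identifying the relevant cells. Cytoplasmic labeling will be accepted if it is lost in these discs and agrees with the tail antiserum. This will show dependence on the protein without identifying the epitope bound.

6. The counting window will then be placed on the validated side and applied equally to apical and basal zones. Any double labeling will follow the observed sides, using matched complementary replicas if the antibodies mark opposite faces.

Figures will show the predicted epitope and the observed label with separate symbols. A mismatch will not be treated as evidence against the protein's native topology.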